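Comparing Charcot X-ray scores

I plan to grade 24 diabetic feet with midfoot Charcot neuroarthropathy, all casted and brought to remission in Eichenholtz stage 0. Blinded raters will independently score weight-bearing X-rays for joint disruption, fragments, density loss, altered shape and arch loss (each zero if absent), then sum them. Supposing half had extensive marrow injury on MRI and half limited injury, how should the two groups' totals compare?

Your score responds to changes in mineralized bone and alignment, whereas MRI marrow signal largely reflects fluid, inflammation and microscopic trabecular injury. Stage 0 feet have essentially normal X-rays even when that injury is extensive. If they reached remission while still in stage 0, they never developed the fragmentation, joint disruption or collapse that you are scoring. Any foot whose marrow injury did progress that way is excluded from your sample.

Could density loss or shape still separate the groups? Extensive injury might mean longer casting and more disuse osteopenia, and some patients will have pre-existing flat feet. However, mineral loss must reach roughly 30% to be reliably visible, and both groups were casted, so I would expect only scattered points from these sources.

Both groups should therefore score at or near zero, with little or no difference. You would see that whether or not marrow injury matters, so it would not show that MRI extent lacks prognostic value. To test that, follow an unselected stage 0 cohort that includes feet which progress. Within these 24, time to remission or changes in measured weight-bearing angles would be more informative.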